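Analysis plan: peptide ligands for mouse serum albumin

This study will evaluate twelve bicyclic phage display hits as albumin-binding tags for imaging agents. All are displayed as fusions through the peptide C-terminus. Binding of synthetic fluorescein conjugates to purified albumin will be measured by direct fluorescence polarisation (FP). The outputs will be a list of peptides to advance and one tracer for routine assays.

Advancement will depend on unlabelled affinity, measured by surface plasmon resonance (SPR). Direct FP alone is insufficient, because fluorescein at the phage-fused terminus can understate affinity by a factor of a hundred or more. That behaviour is documented for a single E. coli PBP3 ligand, and its frequency among albumin binders is unknown.

SPR rankings will be accepted when reference-subtracted curves fit well and independent repeats are close enough to distinguish the candidates.

Each tracer candidate will be synthesised in N-labelled and C-labelled forms, with neither presumed superior. The pair will be titrated in one FP run, and the better performer selected.

For each conjugate, we will divide its FP dissociation constant by the unlabelled SPR value. Small departures from one will not be interpreted, since the techniques and their conditions differ. Broad agreement will qualify that label position, including the phage-fused end.

Peptides that are weak even when unlabelled will be excluded. Those that bind much more tightly without dye will be retained, and their labels moved or redesigned.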